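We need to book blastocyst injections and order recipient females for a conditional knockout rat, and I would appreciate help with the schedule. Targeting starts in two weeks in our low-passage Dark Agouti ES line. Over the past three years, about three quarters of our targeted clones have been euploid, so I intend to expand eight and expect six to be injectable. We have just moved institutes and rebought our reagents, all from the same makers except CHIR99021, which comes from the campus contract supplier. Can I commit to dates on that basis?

A euploidy rate like yours arises from many rounds of chromosome segregation in a particular medium, so it describes the reagents as well as the line. CHIR99021 from another maker, even at comparable stated purity, can double the aneuploid share or worse within about three passages. Low passage number is no assurance, and growth and survival may look unchanged. Your six usable clones could become two to four. There is too little evidence to say how often this happens, so test your product before booking.

1. Order CHIR99021 from your former supplier today, and leave the targeting stock in the freezer.
2. Seed a single karyotyped vial into two media, one with each inhibitor and otherwise identical. Duplicate this with another thaw if you can.
3. Allow a minimum of three 48-hour passages, plus time for cytogenetics.
4. Have around 55 G-banded spreads per condition read blind, with the altered chromosomes identified. That provides 80% power for a 25-point decline.
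5. Compute the decline d = p_old − p_new from the euploid proportions. Its 95% limits are approximately d ± 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new], with n spreads in each condition.
6. Adopt the campus product only if it satisfies the injection facility's euploidy threshold and the upper limit is a decline you can accept. Read more spreads if that remains uncertain. If it fails, target unexposed cells in your former product.
7. Divide the six clones you want by the newly measured euploid proportion, and add a reserve, since clones may not track the bulk culture exactly.

Set the dates and order animals once you have that number. Keep the supplier and lot alongside all karyotypes, and leave room in the schedule to karyotype each candidate before injection, because aneuploidy reduces germline transmission.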